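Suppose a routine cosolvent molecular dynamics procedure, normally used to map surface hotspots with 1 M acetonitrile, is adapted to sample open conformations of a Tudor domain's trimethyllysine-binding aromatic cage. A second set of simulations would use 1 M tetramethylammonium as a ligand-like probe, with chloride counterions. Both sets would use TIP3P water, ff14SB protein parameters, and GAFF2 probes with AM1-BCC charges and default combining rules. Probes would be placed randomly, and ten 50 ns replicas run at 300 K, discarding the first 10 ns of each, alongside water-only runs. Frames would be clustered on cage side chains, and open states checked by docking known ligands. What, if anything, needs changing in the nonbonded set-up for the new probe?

The main concern with tetramethylammonium is that an aromatic cage binds it partly through polarisation of the rings, which fixed charges omit. Your model retains the attraction to the rings' static charge distribution, along with dispersion and the benefit of displacing water, so I would expect binding to be present but possibly too weak.

Whether that matters depends on concentration. For illustration, if the true dissociation constant were 100 mM and the model underbound by 1 to 2 kcal/mol, occupancy at 1 M would fall from about 90% to roughly 25 to 65%. That would spoil an affinity estimate but still supply plenty of open frames. Encounters should occur on a nanosecond timescale, giving many opportunities for entry in the 400 ns you retain, although slow cage opening could limit sampling with either probe.

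Probe aggregation sometimes calls for added repulsion in cosolvent simulations. However, these cations repel one another, and their chloride salt is highly soluble, so I would expect only transient ion pairs. The salt will screen attraction to nearby acidic residues, with a nominal screening length of about 3 Å, but that should largely spare direct contacts inside the cage, and such an abundant probe needs little long-range steering.

The remaining way to be misled is for the probe or the high ionic strength to produce a cage that looks open but has the wrong shape for a ligand. Tetramylammonium closely matches the trimethyllysine head group, which makes this less likely, and docking known ligands tests the shape directly. The water-only runs will show whether the probe added anything. Cluster populations may be biased, but your aim of finding usable conformations does not require them to be accurate.

Nothing in the nonbonded set-up needs changing for this purpose. Run it as planned, with GAFF2, AM1-BCC charges and the default combining rules.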